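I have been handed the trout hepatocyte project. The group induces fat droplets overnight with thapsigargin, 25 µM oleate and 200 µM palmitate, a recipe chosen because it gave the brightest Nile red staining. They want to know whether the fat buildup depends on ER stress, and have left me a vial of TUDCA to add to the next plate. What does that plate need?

The recipe was chosen for brightness, and that much palmitate could hide TUDCA's rescue completely. Much of the stain may need no stressor. I will keep the oleate and run 0, 50, 100 and 200 µM palmitate, each with and without thapsigargin and TUDCA pretreatment. Each load gives me lipid per cell for fatty acids alone (F), plus stressor (S), and plus both drugs (R). Where S clearly exceeds F, I will calculate rescue as (S − R)/(S − F). Trout thresholds may differ from human ones, so I will find the lowest such load and confirm there.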